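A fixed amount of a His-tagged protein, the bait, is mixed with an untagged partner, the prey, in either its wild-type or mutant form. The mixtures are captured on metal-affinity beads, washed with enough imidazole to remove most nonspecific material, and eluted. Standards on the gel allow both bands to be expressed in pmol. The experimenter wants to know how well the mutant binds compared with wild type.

Start with what produces each band. Recovered bait is B = I × r, where I is the input and r is the fraction retained. The prey band contains bound prey, P, plus background, so subtracting a dose-matched control without bait gives P.

At fixed input, with identical beads, washes and loading, the comparison at each dose is:

R = P(mutant) / P(wild type).

Dividing each P by its own B instead gives:

R × r(wild type) / r(mutant).

The two agree only when retention is equal. However, imidazole strips some bait from the beads, and bound prey can help it stay. If wild type doubles retention relative to the mutant, division doubles the mutant's score and hides part of its defect.

How often this happens is unknown, so measure retention with bait alone and across prey doses in independent replicates. Divide by B only if retention matches the bait-only value within scatter. Otherwise, report R and plot B separately. Because P itself depends on retention, R is semiquantitative and should be confirmed with another capture method.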